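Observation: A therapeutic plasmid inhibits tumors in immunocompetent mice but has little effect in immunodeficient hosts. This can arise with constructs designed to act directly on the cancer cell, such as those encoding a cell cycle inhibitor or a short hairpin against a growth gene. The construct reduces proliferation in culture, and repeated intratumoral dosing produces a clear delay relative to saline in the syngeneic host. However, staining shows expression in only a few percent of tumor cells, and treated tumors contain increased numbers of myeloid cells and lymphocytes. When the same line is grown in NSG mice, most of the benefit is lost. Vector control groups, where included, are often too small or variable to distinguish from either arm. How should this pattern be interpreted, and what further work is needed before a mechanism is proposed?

The effect is most likely immune-mediated, and it may not depend on the encoded product. Arresting a few percent of cells cannot readily explain a clear growth delay. The leading explanation is innate sensing of co-purified bacterial contaminants, or of plasmid DNA through TLR9 or cGAS and STING, compounded by injection injury. Even empty vector from an endotoxin-free kit can slow tumors, probably through an immunostimulant that the LAL assay misses. Next comes a construct-specific immune effect, such as immunogenic death of transfected cells or hairpin-induced interferon.

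The decisive experiment compares saline, empty vector, an inactive mutant or scrambled hairpin, and the active construct, matched for dose, delivery and endotoxin, with every plasmid repurified by three rounds of Triton X-114 phase separation. It should be randomized, blinded and powered for active versus inactive construct, often requiring 10 to 15 mice per arm. How often such contamination matters is uncertain, so kit-only vector from the same batch should be included. Tumor cytokines at 6 to 24 hours give an early indication, and expression should be compared between hosts to exclude poorer delivery in NSG mice.

A growth delay that disappears after extraction implicates contamination. If extracted control DNA still reproduces the benefit, CpG-depleted plasmid and hosts lacking TLR9 or STING can identify the trigger. If the active construct is superior, target engagement in tumors, CD8 and NK depletion, and rechallenge of any cured mice should follow. NSG mice have too many defects to identify the responsible cell type.

Until then, the supportable conclusion is that plasmid treatment delays growth in a manner that appears to require host immunity. Demonstrating direct inhibition will probably require better delivery or an inducible stable line.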